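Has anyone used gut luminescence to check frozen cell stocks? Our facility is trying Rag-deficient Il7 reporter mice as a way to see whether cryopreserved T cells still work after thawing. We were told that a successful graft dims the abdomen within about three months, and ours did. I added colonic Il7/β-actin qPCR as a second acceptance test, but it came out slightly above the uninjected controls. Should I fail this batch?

Not on that basis, since a working graft can produce both changes. As T cells consume IL-7, the overgrown epithelium shrinks and emits less light. Dividing by β-actin largely hides that shrinkage, while weaker IL-7 receptor signaling apparently derepresses Il7, nudging the ratio upward.

Experience across labs is mixed, so validate this before making it an acceptance criterion. Confirm engraftment by flow cytometry, then divide relative light from excised colon by relative epithelial cell count, both against uninjected controls. A value above one would agree with your qPCR.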